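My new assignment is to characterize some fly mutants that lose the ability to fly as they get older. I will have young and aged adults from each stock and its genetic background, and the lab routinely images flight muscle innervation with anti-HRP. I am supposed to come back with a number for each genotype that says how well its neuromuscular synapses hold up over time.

These images arise from an antibody binding neuronal membrane, so a branch appears whether its synapses are intact or falling apart. Tracing it tells me how much nerve is there. In aging poor fliers, that amount often rises or holds steady during synaptic decline, although some backgrounds and knockdowns do shorten. Compensatory sprouting might explain the growth, but that is untested. If I looked only for retraction, I could pass every damaged line as healthy.

My number should therefore be the share of boutons that still carry synaptic proteins. I will add Synapsin for the nerve side and dPak for the muscle side, and sample the same place and depth every time. Boutons must be chosen from HRP alone, since choosing by Synapsin would erase the losses I want to count. For each marker, I will divide positive boutons by all boutons, keeping one cutoff taken from young controls.

Then I will ask whether that share falls further with age in each mutant than in its background, and check it against flight. The evidence on length is thin, so I will pilot my own stocks to see which way it moves.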